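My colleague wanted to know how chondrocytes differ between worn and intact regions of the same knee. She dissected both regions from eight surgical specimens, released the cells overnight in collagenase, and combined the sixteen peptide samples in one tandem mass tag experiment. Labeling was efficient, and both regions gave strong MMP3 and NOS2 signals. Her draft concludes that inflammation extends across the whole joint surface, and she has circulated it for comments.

The conclusion does not yet follow, because both sets of cells spent a night alive in the digest. Isolation itself induces MMP3 and NOS2. Pairing and multiplexing cannot remove that response, which may conceal real regional differences. Nor would a quick digest with cycloheximide solve it, as cells go on signaling and destroying unstable proteins when translation stops.

She has no use for live cells, so I would collect new specimens and place the fragments straight into 0.1% paraformaldehyde at 4°C for 2 hours. After a PBS wash, they should receive an hour of 0.1% pronase and a night of 0.1% type I collagenase, both at 37°C. Such mild crosslinking still allows cell release and supports roughly 7,000 quantified proteins by data-independent LC-MS/MS.

Depth with tags may differ, and formaldehyde reacts with the amines that tags label, so she should check coverage and labeling efficiency first. That pilot should compare matched halves fixed before and after digestion, looking for less MMP3 and NOS2 in the former. Surface proteins will still warrant caution because the enzymes can cleave them.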